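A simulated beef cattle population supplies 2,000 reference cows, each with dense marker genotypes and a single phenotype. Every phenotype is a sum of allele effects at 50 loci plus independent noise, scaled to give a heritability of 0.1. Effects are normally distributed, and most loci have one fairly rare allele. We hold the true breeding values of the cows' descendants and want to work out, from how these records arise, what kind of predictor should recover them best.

A locus with frequency p and effect a contributes variance 2p(1−p)a². Squaring normal effects makes contributions very unequal, and U-shaped frequencies spread them further. The largest five of 50 loci can therefore carry roughly half the genetic variance, far above their average share.

GBLUP assigns every marker the same prior variance. Its accuracy consequently depends on record number, heritability and genome structure, but hardly on QTL number. A tree instead splits on the marker that most reduces squared error, so a random forest can concentrate on those leading loci without needing any interactions. Scarce, noisy records make GBLUP shrink even large effects heavily, which plausibly explains why such conditions favour the forest.

Divide the same variance among thousands of loci and the useful splits disappear. Forest accuracy drops, GBLUP's holds, and the order reverses.

This argument does not fix the crossover, so measure it. Simulate 50, 100 and 5,000 QTL, tune separately, and fit both models to 20 common replicates. Calculate d = r(forest, true) − r(GBLUP, true) in descendants, and report its mean with standard error SD(d)/√20. Expect a modestly positive mean at 50 QTL.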